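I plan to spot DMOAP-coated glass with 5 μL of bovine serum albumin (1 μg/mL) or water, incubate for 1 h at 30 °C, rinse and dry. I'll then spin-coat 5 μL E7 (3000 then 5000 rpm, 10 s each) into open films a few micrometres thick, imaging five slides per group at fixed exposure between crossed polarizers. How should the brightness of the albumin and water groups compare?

Your contrast depends on how the E7 aligns at its two surfaces. DMOAP holds the molecules upright, and the air interface also favours upright alignment. On the water-treated slides, light therefore travels along the optic axis and the film should look dark between crossed polarizers. Adsorbed albumin masks the DMOAP chains, allowing tilted or disordered alignment that transmits light.

Without spacers, thickness could vary and alter brightness. However, an upright film has essentially no retardation at normal incidence whatever its thickness, so this cannot make your controls bright. In a disturbed film about 3 μm thick, E7's birefringence of about 0.22 gives a rough retardation of up to a few hundred nanometres, which is easily visible. Erasing that would take a much thinner film or a uniform coincidence with an interference minimum, both unlikely with a fixed spin programme, textured domains and white light. Thickness will mainly affect colour and the spread among albumin slides.

I also considered whether there is enough protein. Each drop contains 5 ng, which over roughly 5 to 10 mm² could supply up to 0.5 to 1 mg/m², an appreciable fraction of a monolayer. Albumin adsorbs well to this hydrophobic, cationic surface and largely resists rinsing, so even partial capture should disturb the anchoring locally.

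You should see higher mean brightness in the albumin group, probably as patchy birefringent texture within the spots, while the water group stays nearly black apart from occasional defects and edges.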